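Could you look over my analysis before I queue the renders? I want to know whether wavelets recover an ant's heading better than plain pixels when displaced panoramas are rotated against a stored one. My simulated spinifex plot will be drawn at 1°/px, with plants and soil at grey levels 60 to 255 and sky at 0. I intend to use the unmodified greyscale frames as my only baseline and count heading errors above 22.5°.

Your baseline is fine. Raw greyscale makes feature encodings look too good in simulated tussocks when the frames contain a bright sky, because simply zeroing that sky can deliver the same gain. Your renderer already draws the sky at 0, so zeroing it would return identical images. Your unmodified frames are already the sky-adjusted baseline.

State the sky value in your methods, and run pixels and wavelets on the same locations at 1°/px under the same viewing conditions. Queue the renders as planned, and credit wavelets wherever they produce fewer large errors.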